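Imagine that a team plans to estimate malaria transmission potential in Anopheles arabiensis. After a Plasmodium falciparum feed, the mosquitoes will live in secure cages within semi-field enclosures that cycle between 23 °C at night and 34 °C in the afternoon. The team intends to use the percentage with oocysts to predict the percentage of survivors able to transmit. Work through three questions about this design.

Why might midguts mislead? In a laboratory pairing of Anopheles gambiae and P. falciparum, only about one oocyst-positive survivor in seven develops gland sporozoites at constant 30 °C, against nearly all at moderate temperatures.

Does that fraction apply here? It may not, since both the species and the temperature pattern differ.

What should the team do? Split one feed between the enclosure and 25 °C. Per group, examine about 50 midguts before rupture and 50 mosquitoes' glands on each of two late days, continuing if prevalence rises. If only the enclosure's glands plateau well below its midguts, multiply oocyst prevalence by that gland-to-oocyst ratio; if they match, use oocysts.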